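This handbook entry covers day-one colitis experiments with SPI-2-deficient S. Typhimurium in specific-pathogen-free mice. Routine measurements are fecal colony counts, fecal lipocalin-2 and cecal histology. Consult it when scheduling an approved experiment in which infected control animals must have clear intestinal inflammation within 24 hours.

1. Verify existing ampicillin resistance, because lingering drug can suppress sensitive bacteria.
2. Gavage all groups once with 20 mg ampicillin sodium salt in 50 µL sterile water. Streptomycin spares different commensals and can yield colonization with almost no early colitis, even when SPI-1 works.
3. Wait 24 hours for microbiota depletion, then administer 5 × 10^7 CFU orally.
4. Confirm inflammation by histology and a lipocalin-2 rise from low baseline to well beyond 200 ng/g, since counts cannot establish it.
5. Pilot locally, because ampicillin's roughly hundredfold lipocalin-2 advantage rests on limited evidence.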